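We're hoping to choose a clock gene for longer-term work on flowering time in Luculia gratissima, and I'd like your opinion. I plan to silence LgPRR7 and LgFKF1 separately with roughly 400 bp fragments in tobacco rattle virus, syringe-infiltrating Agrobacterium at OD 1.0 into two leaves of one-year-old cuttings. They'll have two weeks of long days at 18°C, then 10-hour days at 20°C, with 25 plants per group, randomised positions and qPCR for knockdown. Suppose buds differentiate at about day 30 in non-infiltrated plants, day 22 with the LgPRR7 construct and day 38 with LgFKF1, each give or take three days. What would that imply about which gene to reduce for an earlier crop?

The two constructs move bud differentiation eight days in opposite directions, leaving 16 days between them. With 25 plants per group and a spread of about three days, the uncertainty on each difference is roughly one day, so the shifts are well resolved.

Infiltration and viral infection could themselves alter flowering, and non-infiltrated plants do not control for that. However, both silenced groups receive the same vector and bacterial dose, so a shared effect cannot produce both an advance and a delay. To erase the LgPRR7 benefit, the treatment alone would have to advance buds by the full eight days, about a quarter of the normal interval, with LgFKF1 silencing then delaying them by 16. That is possible but less likely than a small vector effect, particularly with two weeks of recovery under non-inductive days. Even then, the ranking would hold.

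Timing could also matter if silencing arrived after induction or faded before it. Tobacco rattle virus silencing typically develops over roughly two to three weeks and lasts for several more at these cool temperatures. Buds appear about five to seven weeks after infiltration, so knockdown should cover the relevant period. The qPCR can confirm this in upper leaves sampled at a matched time of day.

LgPRR7 is therefore the gene to reduce for an earlier crop. It behaves as a flowering repressor under these short days, whereas LgFKF1 promotes flowering and reducing it would delay the crop. The expected gain is about eight days to bud differentiation. Adding a vector control would refine that figure, and following plants to open flowers would show how much carries through to harvest.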